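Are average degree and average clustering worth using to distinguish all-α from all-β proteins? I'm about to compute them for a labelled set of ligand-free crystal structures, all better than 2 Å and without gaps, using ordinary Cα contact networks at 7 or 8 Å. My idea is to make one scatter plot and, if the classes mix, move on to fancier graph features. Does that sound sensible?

They are worth using, but that plot would mislead you. Anywhere from 7.0 to 8.5 Å, the contact threshold makes the classes mix. Near 5.5 Å those very averages split them, although the split is already gone at 5.0 Å. Linking only residues that interact chemically gives you more latitude if that window proves too tight. Before dropping either feature, run a logistic regression on the pair at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, testing on families left out of training. Take the best threshold whose neighbours also perform well, and make your plot there.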